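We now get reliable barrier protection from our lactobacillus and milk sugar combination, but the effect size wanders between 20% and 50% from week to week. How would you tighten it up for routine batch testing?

I would standardize the bacteria first, then the strength of the challenge, since these are the likeliest sources of drift. Before changing anything, plot past effect sizes against delivered CFU, damage in the challenge-only wells and starting TEER, and start with whichever tracks best.

1. Fix the inoculum. Make a large single-use bank at -80°C, and keep the broth lot, sugar pre-exposure, growth time and harvest OD constant. Dose within 30 minutes of washing, plate every inoculum and record final medium pH, because equal OD does not guarantee equal activity. If the assay runs overnight, titrate once in tenfold steps around 10⁵ CFU/mL under challenge, with and without the sugar. Combined protection can fade at higher inocula, so choose a dose where small errors matter least for your strain.

2. Fix the challenge. Aliquot one lot and titrate it to give about a 40 to 50% TEER drop, or a consistent rise in tracer flux. Protection looks larger after mild damage and smaller after severe damage.

3. Narrow the monolayer window. Use one cell bank within about ten passages, reserve serum and insert lots, and keep seeding density, culture age and last feed constant. Reject inserts more than about 20% from your usual baseline.

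4. Control the readout. Measure TEER at a fixed time and temperature, ideally on a 37°C warming plate, and subtract blanks. Use four to six inserts per condition, spread across plate positions.

5. Run a reference on every plate. Freeze aliquots of a known good batch and include it alongside unchallenged and challenge-only controls. Normalize each insert to its own baseline, calculate protection as the fraction of damage prevented, and report each batch relative to the reference. This is often the biggest gain, because shared weekly drift largely cancels.

Then run the reference six to ten times on separate days to set acceptance limits, including a weakened sample to confirm that a poor batch would fail. A between-run CV of about 20% is a reasonable target. If it stays higher, test three or four doses per batch, compare potency from the curves and average two independent runs before deciding on release.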